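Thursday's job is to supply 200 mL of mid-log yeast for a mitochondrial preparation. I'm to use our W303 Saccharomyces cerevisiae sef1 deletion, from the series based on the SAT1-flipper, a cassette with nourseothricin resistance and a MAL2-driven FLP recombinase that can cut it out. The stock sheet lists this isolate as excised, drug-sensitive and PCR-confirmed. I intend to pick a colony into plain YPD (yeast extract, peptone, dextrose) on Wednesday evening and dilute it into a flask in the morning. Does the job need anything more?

Seeing W303, SEF1 and that cassette together makes me stop for a moment. W303 cells that still have the MAL2-driven flipper sitting at SEF1 grow poorly in nourseothricin broth, although they grow on agar containing the drug. If I had to keep such a strain under selection, I would maintain it on plates and would not promise anyone a selective flask by Thursday.

But this isolate is the excised one, and PCR backs that up. Both SAT1 and FLP have left the genome, so there is no cassette to hold on to. My medium also contains no nourseothricin. A difficulty with growing cassette-bearing cells in that drug cannot touch this culture. Adding the drug would simply stop the strain, since it is sensitive again.

The ordinary routine is therefore right. I'll streak the stock on YPD on Monday and start a 5 mL overnight on Wednesday. On Thursday I'll dilute it into 200 mL of fresh YPD, follow the optical density and harvest at mid-log.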